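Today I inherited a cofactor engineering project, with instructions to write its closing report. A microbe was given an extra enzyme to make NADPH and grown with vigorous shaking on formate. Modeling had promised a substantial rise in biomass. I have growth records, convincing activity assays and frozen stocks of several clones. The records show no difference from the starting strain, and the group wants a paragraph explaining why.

What catches my eye is formate together with oxygen. Formate hinders the last step of respiration, encouraging reactive oxygen species (ROS), and an over-reduced NADPH pool might make that worse. The enzyme could be helping and harming in similar measure. Writing that NADPH was never limiting would go beyond these records.

I can separate the possibilities by thawing three clones per strain and passaging each with a radical scavenger or just its solvent. Treating the starting strain matters most, because otherwise I could mistake ordinary stress relief for a rescue. I will work out each strain's fold change in final biomass on treatment, then divide the engineered strain's value by the starting strain's. To believe in a concealed benefit, I need a confidence interval above one, calculated using logarithms, and the engineered cells must come out ahead among treated cultures.

I should not assume the answer. The idea rests on one yeast lineage, and elsewhere extra NADPH often lowers ROS. I will therefore measure ROS in all four groups, checking both that the enzyme raises them and that the scavenger brings them down. The report can wait for that.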